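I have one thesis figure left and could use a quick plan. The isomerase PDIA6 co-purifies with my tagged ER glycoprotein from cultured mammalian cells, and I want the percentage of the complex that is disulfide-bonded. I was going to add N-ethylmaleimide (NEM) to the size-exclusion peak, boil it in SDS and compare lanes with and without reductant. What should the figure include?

Include a resolving-cysteine mutant. The second active-site cysteine may escape NEM while folded and destroy the bond during denaturation, making linkage look severalfold too low despite extra NEM. Whether PDIA6 does this needs testing.

Make the alanine substitution at each site separately, keeping mutants whose adduct runs like the wild type's. From equally loaded lanes, calculate 1 − (nonreduced monomer ÷ reduced monomer). Show the wild-type result as a floor, beside the reducing-gel molar ratio and the mutant result. Much higher mutant linkage suggests bond loss, although it cannot give exact wild-type occupancy.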